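Drive a process harder and, past some point, you often get less of what you wanted. Take adult lung organoids. Removing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells, but the organoids can become unhealthy and hard to separate into intact cells. Nobody knows why.

Or take porous plastic beads, made by dispersing polymer solution in water. Adding more solution enlarges the pores at first, and then makes them fine again, possibly because slow hardening lets the pore-forming material leak away. Both reward an intermediate setting.

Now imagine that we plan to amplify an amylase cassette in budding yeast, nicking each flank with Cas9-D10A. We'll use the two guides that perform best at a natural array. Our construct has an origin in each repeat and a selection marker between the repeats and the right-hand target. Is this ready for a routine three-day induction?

Our two champion guides are the full differentiation treatment, or the extra polymer solution, and copies are our usable product. We risk overestimating the yield. Two strong nicks can underperform their sum or fail, perhaps because breaks at both ends frustrate repair.

But here, unlike a measured volume, strength depends on location. That marker might already weaken the right-hand nick. So first measure each guide alone in this construct. Aim for one strong nick and a partner at roughly a third to half its rate, a starting point based on few pairs. If both are strong, replace one. If one does almost nothing, test the pair anyway, because that guide may still multiply its partner's effect.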